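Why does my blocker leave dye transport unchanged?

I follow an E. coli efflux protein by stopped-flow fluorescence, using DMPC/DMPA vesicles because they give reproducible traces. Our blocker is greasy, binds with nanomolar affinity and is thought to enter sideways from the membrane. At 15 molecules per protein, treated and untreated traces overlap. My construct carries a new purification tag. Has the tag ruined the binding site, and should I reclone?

Best answer: Blaming the tag could make you discard a good construct. I would provisionally expect overlapping traces in those lipids anyway. A blocker that works at tenfold excess in POPE/POPG can need around 300-fold in DMPC/DMPA, perhaps because it penetrates poorly. Healthy transport doesn't exclude this.

Put your existing protein into POPE/POPG (4:1) alongside your usual vesicles, matching lipid-to-protein ratio and preincubation. Run both from one to at least 300 blockers per protein, dividing rates by each mixture's solvent-only rate. The effect isn't established across proteins, but restored inhibition would spare you the cloning.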